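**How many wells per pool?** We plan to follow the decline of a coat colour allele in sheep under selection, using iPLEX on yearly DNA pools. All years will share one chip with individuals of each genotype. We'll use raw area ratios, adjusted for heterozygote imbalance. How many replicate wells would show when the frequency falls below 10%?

**Best answer:** Batch differences between years would be most people's concern, but your single chip deals with those. Look instead at what happens as one signal approaches zero. If it has a positive floor, every replicate errs in the same direction, and averaging preserves the error. In iPLEX an absent allele often gets a small area, probably baseline noise, so your decline could appear to stall above 10% after you've passed the target.

Fix the scale before choosing a number. Subtract each peak's uncertainty from its area to get x for A and y for B, drop wells where x + y is below about 3, and zero remaining negatives. Calculate p = atan2(y, x)/(π/2). Homozygotes should tighten while heterozygotes barely move, though check that weak real peaks survive. Interpolate pools between all three genotype means, since adjusting the middle can't repair the ends. Then, since this angular scale can read a true 10% as about 7%, run a known 10% mixture repeatedly, use its mean calibrated reading as your threshold, and set replication from its scatter.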